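A serum-killing assay is meant to tell us whether a probiotic E. coli would die if it escaped into the blood. But a strain that dies after growth in rich broth can multiply in serum after growth in minimal medium. The reason is unknown.

Cereal breeders rank hardiness by freezing leaves and measuring their fluorescence. Freshly hardened leaves predict survival poorly, and late-winter leaves do better, possibly because natural frosts condition their membranes. In both fields, a carefully fixed test gives answers that depend on the sample's previous life.

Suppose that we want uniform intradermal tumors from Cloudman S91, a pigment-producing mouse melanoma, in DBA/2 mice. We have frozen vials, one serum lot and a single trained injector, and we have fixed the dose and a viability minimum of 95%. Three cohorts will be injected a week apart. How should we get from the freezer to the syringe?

We have specified the challenge and left the preparation open. The mouse is our serum or our freezer, and the days in the dish are our broth or our winter. You might guess that hardship toughens cells, but the direction has to be learned for each system. In another melanoma, B16F10, crowded cultures turn dark and dendritic and form poorer tumors, probably through differentiation. If S91 behaves similarly, an overgrown batch would look like a resistant cohort.

So borrow the B16F10 routine provisionally. Split first at 50–60% confluence, passage three to five times, and always stay below 80%. In that line, you accept gray-to-white pellets and replace black cultures with a fresh thaw. Because color depends on line and medium, compare sparse and crowded S91 from one stock, recording pellet shade and tumor size. If darkening predicts poor growth, discard darkened cultures even when they clear your viability minimum.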